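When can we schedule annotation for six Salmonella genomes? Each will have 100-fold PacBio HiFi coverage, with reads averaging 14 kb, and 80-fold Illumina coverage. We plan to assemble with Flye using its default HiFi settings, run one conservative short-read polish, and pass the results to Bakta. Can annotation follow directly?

Finishing with short reads raises the question of what they might fail to reach. When a draft has errors that the last tool can't see, an earlier step must deal with them. Unicycler hybrids made with R9.4.1 reads benefit from medaka before NextPolish, probably because it exchanges errors in repeats for many more that are easily removed.

Your draft, however, comes from HiFi reads. They are both accurate and long enough to span ordinary bacterial repeats, and Flye already polishes with them. The repeats therefore get a good consensus from the outset, and medaka, which models nanopore errors, has no role. Queue annotation straight after the polish, as you planned.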